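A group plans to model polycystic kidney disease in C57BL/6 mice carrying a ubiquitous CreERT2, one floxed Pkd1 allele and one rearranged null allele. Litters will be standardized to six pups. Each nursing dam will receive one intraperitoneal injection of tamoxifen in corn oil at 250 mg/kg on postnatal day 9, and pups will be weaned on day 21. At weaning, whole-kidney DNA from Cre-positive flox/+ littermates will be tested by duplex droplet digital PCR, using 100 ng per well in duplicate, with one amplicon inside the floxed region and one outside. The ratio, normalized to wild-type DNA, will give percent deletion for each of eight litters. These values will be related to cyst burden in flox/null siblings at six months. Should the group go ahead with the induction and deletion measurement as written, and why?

The tamoxifen must first pass from dam to pups through milk, so exposure will probably be modest and variable. Standardizing litters helps, and measuring each litter captures differences between dams. Dosing on day 9 should begin deletion before the kidney becomes less susceptible at about day 13. Extensive deletion then could cause renal failure well before six months, but a single indirect dose makes sparse deletion and slower disease plausible.

Your flox/+ littermates are sensible proxies because they avoid both the rearranged allele and the expansion of cyst cells. DNA loading is also reasonable: 100 ng at about 3 pg per haploid genome gives 33,000 copies, or about 1.7 per droplet across 20,000 droplets.

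The difficulty is what the internal amplicon counts. Cre releases the floxed segment as a circle, which can remain in the cell, copurify with genomic DNA and amplify just like the intact allele. Kidney growth dilutes these circles, but division does not itself destroy them, and you cannot assume that they are gone after twelve days. Deletion could therefore be underestimated, and normalizing to wild-type DNA would not correct it.

There is also little signal to spare. If 10% of flox/+ cells recombine, the ratio falls only to 1 − 0.10/2 = 0.95, even with every circle gone. An error of 0.02 in that ratio becomes 2 × 0.02 = 0.04, or four percentage points of deletion, which could scramble the ranking of eight litters.

I would keep the induction but change the measurement to a droplet assay across the recombined chromosomal junction, normalized to the outside amplicon. Neither the circle nor the intact allele carries that junction. I am confident this will measure deletion more faithfully, though less sure how quickly disease will develop, so monitor the first flox/null litters for early kidney enlargement.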